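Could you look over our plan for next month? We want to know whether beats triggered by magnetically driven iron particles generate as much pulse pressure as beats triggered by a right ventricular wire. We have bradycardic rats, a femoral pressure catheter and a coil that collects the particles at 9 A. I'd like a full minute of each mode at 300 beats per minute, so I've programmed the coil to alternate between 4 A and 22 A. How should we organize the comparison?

Turn the coil completely off for 160 ms of every 200 ms cycle, and build the comparison around runs lasting seconds. Your 4 A floor would keep the iron in the ventricle but probably leave almost no paced beats to analyze. Excitation appears to need particles to come loose and strike again, which continuous attraction prevents. Shortening the pause has much the same effect.

First, check the hardware. Verify that 9 A produces about 0.2 T and 42 T/m at the target, and adjust it if necessary. The core should have low coercivity, and the measured current must fall to zero. Estimate switching time as inductance × current change / driver voltage. Around 20 ms will do.

Next, load the ventricle with 15 mg of approximately 8 µm iron. Keep the field constant throughout injection and for 30–60 seconds more, because injecting during pulsing gives unreliable capture.

Then start square pulses of twice the collection current, nominally 18 A, lasting 40 ms each. Should you lower the rate, keep them within 30–60 ms and put the extra time into the pause.

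Identify captured beats by their fixed timing on the femoral trace, as the ECG will contain coil artifacts. Compare only those beats with an equally long stretch of wire pacing at the same rate in the same rat. Budget for roughly 5–20 seconds, with occasional animals not responding. A minute's average would mostly describe the native rhythm.

If an animal never captures on another program, move to these settings without reinjecting. Recovery identifies the program as the cause. If capture starts and then fades, washout is likely, and you can examine it in unwashed cryosections of separate hearts frozen before and after pacing, with a magnet in place.

These settings rest on limited evidence and the mechanism is inferred, so pilot them before committing the cohort.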